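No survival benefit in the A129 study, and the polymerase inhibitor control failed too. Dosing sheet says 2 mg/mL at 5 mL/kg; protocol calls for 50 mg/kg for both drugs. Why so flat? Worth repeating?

Both drugs appear to have been underdosed fivefold: 2 mg/mL at 5 mL/kg delivers 10 mg/kg, not 50. That could explain both failures, so it is worth repeating.

1. Check the preparation records and assay any leftover formulation to exclude a recording error.
2. Use 10 mg/mL at 5 mL/kg, or 5 mg/mL at 10 mL/kg if solubility is limiting and the route allows. Have someone verify the calculation, including salt correction.
3. Confirm tolerability and plasma exposure in a few mice first.

If the animals really received 50 mg/kg, check the inoculum back-titration and treatment start, since an excessive challenge or late dosing can defeat both drugs. Add an early viremia measurement to catch partial activity, and record this study as inconclusive.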